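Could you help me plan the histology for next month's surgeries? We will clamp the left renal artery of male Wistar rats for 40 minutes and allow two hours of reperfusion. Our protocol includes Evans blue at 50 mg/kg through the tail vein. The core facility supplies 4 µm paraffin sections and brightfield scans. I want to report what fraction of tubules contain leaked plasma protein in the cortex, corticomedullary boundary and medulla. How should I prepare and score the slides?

Order albumin immunohistochemistry and take your tubule counts from that. Even at your dose, a kidney can look navy blue at harvest and yield sections with color only in its vessels. Counting blue tubules could miss nearly all the leak, with or without a counterstain.

Give the dye about five minutes before you remove the clamp, and inject nonischemic controls too. At collection, weigh each kidney, halve it and photograph the cut face. Leaky tissue should be blue throughout, while controls should have blue vessels in pale cortex. Record 100 × kidney weight / body weight as a measure of swelling.

Ask the core to retrieve antigen, quench endogenous peroxidase and apply rabbit monoclonal anti-albumin, starting at 1:1000 in 10% goat serum, overnight at 4 °C. Detection takes 50 minutes in peroxidase-conjugated secondary at 1:400, five minutes in diaminobenzidine (DAB) and one minute in hematoxylin. Have them tune retrieval and dilution until control kidneys stain lightly, and only in vessels and small tubular droplets. Request no-primary and DAB-only slides of clamped kidney, because trapped red cells and heme casts can turn brown without antibody.

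Call a tubule positive if its lumen is brown or its cytoplasm is diffusely brown. Ignore vascular contents and fine reabsorption droplets. For each zone, report 100 × positive tubules / tubules examined. Most boundary tubules may be positive. The scores should track your photographs and weights.

Keep the next section unstained to follow reperfusion. Blue red cells are new arrivals, and uncolored ones predate release. Swollen vessels full of blue cells suggest trapping. Uncolored glomeruli and capillaries suggest that flow never returned, so do not call their barrier intact.

That slide pair also lets you verify my warning, which has only limited qualitative support. Neither slide will establish when albumin escaped or whether its route was glomerular or peritubular.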